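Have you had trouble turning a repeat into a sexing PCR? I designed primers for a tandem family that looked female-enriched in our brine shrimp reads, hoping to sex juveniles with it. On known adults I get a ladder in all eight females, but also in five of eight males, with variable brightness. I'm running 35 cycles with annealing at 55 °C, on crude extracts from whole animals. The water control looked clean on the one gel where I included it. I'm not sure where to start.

This is a common problem with tandem repeats. Most likely the family is female-enriched but also present in males, and 35 cycles lets a few Z or autosomal copies catch up with a large W array. The ladder itself is expected, because the primers bind in successive units.

I'd start with cleaned DNA from two females, two positive males and one negative male, at equal input of about 1 ng. Run 15, 20, 25 and 30 cycles, with water and an extraction blank, and take the blanks to 35 too. That should help separate the main causes:

- If males have fewer copies, females will appear much earlier. Choose a cycle number within that gap, remembering that a tenfold difference buys only about three cycles.
- If crude extracts are causing the variation, males will look more alike after cleanup. Your three negatives may simply be inhibited, so also try those extracts diluted tenfold.
- If the family is an autosomal array that varies between individuals, males will still differ after cleanup, and some may appear as early as females. With reads from only one or a few animals per sex, even a large female excess can just reflect who carried the array.
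- If there is contamination, blanks may amplify or male bands may disappear in fresh extracts. One clean water control doesn't exclude it. Rinse animals individually, use fresh tools, and keep PCR products away from setup. Males housed with females can carry over their material.
- If the primers also recognize diverged relatives of the repeat, an annealing gradient from 55 to 65 °C should remove the male products first.

Once you have a useful window, include an autosomal control so that a failed reaction isn't scored as male. A single-copy control may need its own tube and more cycles. Validate blind on about 20 adults of each sex from the same population, then dilute their DNA to juvenile levels, since a small female could otherwise resemble a large male.

If the sexes still overlap, try qPCR normalized to a single-copy gene. Overlap there means this family won't sex your animals reliably, and I'd return to the reads, ideally from several animals per sex, for a W sequence present in every female and absent from every male.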